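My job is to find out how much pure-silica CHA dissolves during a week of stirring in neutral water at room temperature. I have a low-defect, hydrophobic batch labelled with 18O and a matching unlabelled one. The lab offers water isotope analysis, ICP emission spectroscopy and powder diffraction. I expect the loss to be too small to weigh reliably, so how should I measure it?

Watching a label appear in the liquid sounds sensitive, but it assumes that atoms can leave only when the solid itself is lost. Wherever bonds break and re-form, atoms can leave and be replaced while the solid remains. This needs only a little liquid inside, so poor wetting is no guarantee against it.

Here 18O would enter the water from intact crystals as well as dissolved ones. I would count both as dissolution, and might declare that nearly half of a largely surviving sample had gone.

Pure-silica CHA can exchange some 40–50% of its framework oxygen in a week of stirring at room temperature, despite being hydrophobic and nearly free of silanols. A sharp diffraction pattern afterwards wouldn't show that the oxygen had stayed in place. The oxygen label therefore can't serve as my measure of dissolution, and I should follow silicon.

I'll stir a weighed amount of the unlabelled batch in a known volume of water, using plastic vessels and a blank without zeolite. After seven days I'll remove the fine particles by ultrafiltration, measure dissolved silicon by ICP, subtract the blank, and convert it to the net mass of silica dissolved. The labelled batch stays dry in its vial.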